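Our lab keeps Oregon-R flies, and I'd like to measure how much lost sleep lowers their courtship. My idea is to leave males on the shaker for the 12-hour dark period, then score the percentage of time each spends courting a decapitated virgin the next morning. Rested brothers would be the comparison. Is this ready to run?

Choose the schedule first. In Canton-S males, overnight shaking (ZT12-ZT0, with ZT0 at lights-on) largely spares courtship, ZT16-ZT4 lowers it, and 16 hours severely impairs it, so your design could miss an effect.

For Oregon-R, compare no shaking, ZT12-ZT0 and ZT8-ZT0, all tested about 30 minutes after lights-on. If neither schedule lowers courtship, confirm sleep loss and rebound before interpreting that. If overnight works, keep it. If only 16 hours works, use that at 15 seconds per minute, with a control receiving equal total shaking during ZT16-ZT0 at 30 seconds per minute.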